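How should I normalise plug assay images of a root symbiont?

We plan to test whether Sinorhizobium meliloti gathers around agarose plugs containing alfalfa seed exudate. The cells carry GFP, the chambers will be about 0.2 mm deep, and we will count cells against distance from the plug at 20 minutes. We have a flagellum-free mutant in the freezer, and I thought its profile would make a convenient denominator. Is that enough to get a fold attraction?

Start with your swimming parent at a buffer-only plug as the denominator.

Your plan assumes that non-swimmers lie evenly up to the gel. In shallow serine plug assays with E. coli, non-swimming ∆fliC cells are absent from the zone next to the agarose at 20 minutes. The gap goes with the loss of swimming and is not evidence of repulsion. Dividing by a count near zero there can make even indifferent swimmers look strongly attracted. Whether S. meliloti does the same in your chamber is unsettled, so include a check.

1. Split one motile suspension between an exudate plug and a buffer-only plug. Keep gel volume, drying time and loading the same.
2. If you have a mutant in the same background that swims but doesn't respond to the exudate, put it at another exudate plug. For E. coli and serine, ∆tsr does this job, but a single receptor deletion may not suffice for a mixture.
3. Load the flagellum-free mutant and its parent around separate buffer-only plugs, so that exudate plays no part in any difference between them.
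4. Image those edges immediately and at 20 minutes. Focus from floor to ceiling to locate the true gel boundary and any cells outside your usual plane. A thin skirt of agarose might keep settling cells out of that plane. Stagnant liquid around the gel is another possible reason for the E. coli gap, though neither is proven.
5. If you find a gap, measure its width in your own chambers, and leave the empty zone out of any fluorescence ratios. Light from a region without cells tells you nothing about their physiology.
6. Count the swimmers in matching distance bands, measured from the true boundary.

For each band, report fold attraction as parent density at the exudate plug divided by parent density at the buffer plug.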